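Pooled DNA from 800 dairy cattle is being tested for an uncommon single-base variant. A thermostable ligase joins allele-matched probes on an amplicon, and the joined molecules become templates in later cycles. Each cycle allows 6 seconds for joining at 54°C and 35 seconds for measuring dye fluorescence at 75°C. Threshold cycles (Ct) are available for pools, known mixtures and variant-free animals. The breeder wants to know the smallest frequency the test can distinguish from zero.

With efficiency E, true product after n cycles is proportional to f × (1 + E)^n, where f is allele frequency. A fixed threshold therefore gives Ct = a + b × log10(f), with b negative.

Wrongly joined probes multiply just as well. The number created per cycle is roughly r1 × t1 + r2 × t2, summing rate times duration for the joining and measuring steps. It seems natural to set r2 to zero above the probes' Tms, yet fleeting pairing apparently permits ligation even 5–10°C higher. Here t2 is nearly six times t1, so a modest r2 matters.

Let about 25 variant-free samples have mean Ct m and standard deviation s. Substituting the cutoff m − k × s into the standards' line gives

f = 10^((m − k × s − a)/b),

where k is 3 for detection and 10 for quantification.

Longer measurement lowers m while leaving efficiency intact, and ten seconds can raise these limits around threefold. So reduce t2 to the instrument's reliable minimum, and pair a 65–67°C probe with a 69–70°C probe on each strand. Because r2 is inferred from limited evidence, recalculate both limits after each change.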